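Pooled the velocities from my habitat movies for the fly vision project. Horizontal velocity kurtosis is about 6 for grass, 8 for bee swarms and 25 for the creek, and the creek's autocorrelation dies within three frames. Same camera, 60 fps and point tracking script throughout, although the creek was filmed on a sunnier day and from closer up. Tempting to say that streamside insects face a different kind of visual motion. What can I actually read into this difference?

Not much yet, because the creek numbers may mostly reflect tracking errors. Glints and ripples appear, merge and vanish, making trackers jump, which inflates kurtosis and shortens autocorrelation. Sunshine adds glints, and filming closer makes displacements harder to follow, although simple rescaling wouldn't change kurtosis.

Overlay the tracks and inspect the twenty largest velocities. If creek points jump and you use Lucas-Kanade, try one pyramid level and a window around 129 pixels wide, which pools many ripples. Then track forwards and backwards, discard steps that miss their start, and recompute. Allow about 0.25 pixels for grass and bees but 8 for water, where strict limits can reject most tracks. Do this per clip, since pooling slow and fast scenes also raises kurtosis. Vary the settings too, as they affect kurtosis themselves.

If the difference survives, film several sites per habitat at matched distance and lighting. Water's flicker is real to a fly too, so compare habitats without tracking by blurring the movies to fly resolution and running a Reichardt detector model.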